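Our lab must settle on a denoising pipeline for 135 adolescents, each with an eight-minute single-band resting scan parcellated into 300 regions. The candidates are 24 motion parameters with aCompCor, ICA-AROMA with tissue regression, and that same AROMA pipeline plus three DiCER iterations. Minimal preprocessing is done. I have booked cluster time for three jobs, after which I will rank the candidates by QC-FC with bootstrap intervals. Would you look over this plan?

Book enough time for about ten complete runs of both AROMA candidates. Only aCompCor can be scored from one job. AROMA's decomposition depends on a random start, and DiCER compounds the resulting differences. Having 135 adolescents will not protect you: mean QC-FC could wander by about a tenth, crossing zero. Your bootstrap would miss this because it reuses the same decompositions.

Change only the seed between runs, write it down, and verify that you get new components. Recalculate the tissue signals, DiCER regressors, filtered series and connectivity within each run. Score each run by its signed mean and median absolute QC-FC, then present the average, lowest and highest scores. Wherever a competitor sits between those extremes, call the ordering run-dependent.

The spread is poorly documented across datasets, so let yours decide when to stop. With K runs whose scores have standard deviation s, continue until s/√K is small beside the gap between candidates. Then bootstrap the run-averaged difference, resampling the same adolescents for both pipelines. Check distance dependence and preserved signal in each run before committing.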